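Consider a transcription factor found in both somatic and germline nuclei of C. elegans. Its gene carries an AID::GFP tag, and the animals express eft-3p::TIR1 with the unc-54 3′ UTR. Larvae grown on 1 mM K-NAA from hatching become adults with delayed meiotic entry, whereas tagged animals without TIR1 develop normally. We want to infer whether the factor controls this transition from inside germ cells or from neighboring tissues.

Degradation occurs wherever target, auxin and TIR1 meet. Even weak germline TIR1, acting over days, could remove much of the target, and this driver can indeed deplete germline protein. Somatic action and germline action therefore predict the same delay. Omitting TIR1 restores both pools, so that control cannot separate them.

We must observe the germline pool directly. Locate the gonad's middle plane with an independent germline marker, and average three distal regions under the experimental conditions.

Measured brightness is background plus a term proportional to protein. Untagged animals with driver and marker give background, B. Tagged animals without TIR1 give R = B + kP, where P is normal abundance. Test animals give T = B + kfP. Hence the fraction remaining is

f = (T − B)/(R − B).

Untreated siblings cannot supply R, because TIR1 may act without auxin.

Now vary the pools separately, measuring f each time. A delay with sun-1p::TIR1 shows a germline role. A delay with intestinal ges-1p or sheath lim-7p drivers, with f near one, shows non-autonomous action.

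Germline depletion by eft-3p is documented narrowly and inconsistently across labs, so determine f yourself.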